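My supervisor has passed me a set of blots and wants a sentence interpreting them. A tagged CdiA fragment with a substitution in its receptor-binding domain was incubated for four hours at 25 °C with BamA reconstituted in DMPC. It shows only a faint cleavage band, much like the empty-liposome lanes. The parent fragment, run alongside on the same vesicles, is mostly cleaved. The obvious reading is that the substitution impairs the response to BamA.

Could the membrane be responsible for the weak band? That would be a concern with E. coli polar extract, which lets BamA fold barrels but leaves even normal CdiA uncleaved. These vesicles are DMPC, however, the preferred lipid for this reaction, and the parent fragment responds well on them. A little cleavage without receptor is also normal in DMPC. I have no reason to change lipids. I will calculate cleaved/(cleaved + uncleaved) for each lane and write that the substitution reduces BamA-dependent cleavage to about background.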